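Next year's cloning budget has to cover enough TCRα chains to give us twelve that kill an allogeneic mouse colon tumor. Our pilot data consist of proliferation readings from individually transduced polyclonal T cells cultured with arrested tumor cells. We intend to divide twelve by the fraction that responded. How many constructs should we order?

A killer registers in your pilot only if it also proliferates detectably. Thus, ignoring false positives, responding fraction = killer fraction × detection probability. That probability may be near one half, which would double your order unnecessarily.

Recover overlooked chains by rescreening against tumor and MHC-matched splenocytes from the tumor's strain in parallel. Test those passing either for specific tumor killing. Then order 12/f constructs, plus a margin, where f is confirmed killers divided by chains screened, and screen them likewise. One half is weakly supported, so check how many confirmed killers your pilot missed.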